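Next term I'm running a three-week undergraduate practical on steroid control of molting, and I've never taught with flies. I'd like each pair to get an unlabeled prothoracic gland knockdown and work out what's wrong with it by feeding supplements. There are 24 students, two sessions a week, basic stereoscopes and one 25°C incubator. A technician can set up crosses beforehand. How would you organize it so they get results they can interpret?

I'd give the twelve pairs three coded knockdowns with distinct rescue patterns, so four pairs replicate each. Cross the gland driver phm-GAL4 to RNAi against Npc1a, neverland and disembodied. Npc1a should be rescued well by cholesterol, 7-dehydrocholesterol and 20-hydroxyecdysone (20E), neverland by the last two, and disembodied only by 20E. Each pair also gets the driver crossed to a control line.

Have the technician start expanding stocks six to eight weeks ahead and pilot the whole exercise, keeping only hairpins that arrest cleanly in first instar and reach third instar on 20E. The main trap is that the driver is often kept over a balancer, so half the offspring develop normally and look rescued. Tubby is unreliable in young larvae, so use a homozygous driver if available, or have the technician sort against a fluorescent balancer on a borrowed microscope.

Each pair needs eight small agar dishes, covering both genotypes on vehicle and the three supplements, with 15 newly hatched larvae each. That is about 1,500 larvae, so set up generous laying cages. Start with about 0.5% sterol or 0.3 mg/g 20E in stiff yeast paste, with equal ethanol throughout. Keep dishes closed in a dark, humid box, and have the technician refresh the paste every day or two.

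Use session one to practice staging and set up the dishes, and session two, ideally four days later, to score them. In week two, score pupae and start a repeat with controls the students choose. In week three, finish scoring, pool the data and have pairs defend a diagnosis before you reveal the codes.

Have students count each instar, and make the fraction reaching third instar on each sterol, compared with 20E, the main endpoint, since 20E rarely gives tidy rescue to adulthood. RNAi leaves some enzyme activity, so extra sterol can buy one molt without bypassing the defect, and counting small second instars as rescued could lead pairs to blame cholesterol supply wrongly. Provide reference larvae and photographs of spiracles and mouth hooks, because size misleads, and record dead and missing animals separately. Ask students to locate the defect before, between or after the two sterols, which is as far as these supplements can narrow it.

If the pilot is messy, drop Npc1a and keep the two enzymes. Save the pilot photographs and counts for anyone whose larvae die.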